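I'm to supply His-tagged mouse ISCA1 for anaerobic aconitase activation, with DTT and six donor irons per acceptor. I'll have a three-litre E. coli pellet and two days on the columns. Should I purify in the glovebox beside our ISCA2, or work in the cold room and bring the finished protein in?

Too little donor is the usual fear, but six irons exceeds the four required. I'm less sure about treating the more sheltered route as free of risk. Guarding a cofactor is no help if the protein around it drops out of solution, and a sibling's good behaviour promises little.

ISCA1 can do just that under the anaerobic purification that suits ISCA2, leaving me nothing to supply. Purified in air, it can keep nearly all its [2Fe–2S] and still activate aconitase. No one has explained this, and results elsewhere are uneven, so I'll verify it.

I'll make the cold room my starting route, sending half this first pellet through the box in the same buffers. Because a loaded protein may still be oxygen-altered, UV-visible spectra take priority. A mismatch sends me back to the box, while a match leaves soluble cluster yield to decide. If only the cold-room half survives, I'll arrange whole-cell Mössbauer to check the cluster type. The activation itself stays anaerobic.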